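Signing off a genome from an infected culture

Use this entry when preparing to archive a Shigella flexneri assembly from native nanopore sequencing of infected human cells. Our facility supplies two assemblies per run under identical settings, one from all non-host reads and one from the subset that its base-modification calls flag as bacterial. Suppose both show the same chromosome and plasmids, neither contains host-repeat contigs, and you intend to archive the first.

DNA from infected cultures yields both human and bacterial reads, and some human reads survive host subtraction. For Shigella in human cells, assembling that whole remainder gives rise to human-repeat contigs resembling plasmids and a chromosome caught up with the largest plasmid. Our default is therefore to assemble only the non-host reads with Dam 6-methyladenine, which restores the real plasmids and the chromosome, at times in a few parts. The facility's second assembly applies that selection.

1. Read the two results side by side, because selection shows its value through fewer host-repeat contigs and a simpler graph with no bacterial sequence lost. Here there are no such contigs to remove, and the chromosome and plasmids already agree.
2. Note the agreement in the run record, so that later users can see that the plasmid list holds with or without selection.
3. Skip further filtering and reassembly, since selection changes nothing in this run.
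4. Archive the assembly of all non-host reads as intended.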